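This method is for choosing among antibody-drug conjugates (ADCs) of differing affinity for solid tumors. Requiring better killing than an isotype ADC in culture can discard the most effective candidate. With pyrrolobenzodiazepine (PBD) conjugates against GPC3 in liver cancer models, a fast-dissociating binder with a Kd around 50 nM looks like isotype in culture, yet controls xenografts at low doses that let tumors regrow under binders roughly five to a hundred times tighter. High doses hide this difference.

In culture, the payload probably kills nonspecifically at concentrations too low for a moderate binder to deliver much through its target. In mice, the tighter binders stay near vessels and leave circulation sooner, probably because the target traps and clears them. Epitope, molecular size and target-independent clearance could also explain the gap.

Before using viability as a gate, compare one ADC that fails it, but binds and internalizes, with the best in vitro killer and an isotype ADC in one xenograft model. If it beats isotype and matches or outlasts the favorite at a dose where the favorite only partly controls tumors, drop the gate. The first replacement to try is advancing candidates that bind specifically and internalize, without ranking them on either readout.

Make the final efficacy comparison at reduced doses, with equimolar dosing and matched drug loading. Give a fully active dose and about a third of it, going lower if candidates still tie. For anti-GPC3 PBD conjugates, expect ties at 2.5–5 mg/kg and separation at 0.6–1.5 mg/kg, though doses depend on payload and model. Follow tumors for six to seven weeks, since regrowth can take a month to appear. If comparing exposure, sample blood for at least three weeks, as the first week can look identical. Assess tolerability separately, because the most effective conjugate can still be too toxic.

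Against GPC3, the moderate binder's advantage over a larger, much tighter biparatopic antibody is also clear with the duocarmycin payload DUBA, but modest and limited to low doses with the topoisomerase inhibitor Dxd. Efficacy does not follow affinity in order, so do not simply pick the weakest binder. For other targets, payloads without bystander activity, or hosts whose own antigen binds the antibody, keep a moderate binder on the shortlist and run the check before expanding animal work.

Viability assays remain appropriate for measuring payload sensitivity and background killing, and the culture favorite is the right choice when it also wins the check. By default, carry a moderate binder forward and choose on durable low-dose tumor control and tolerability.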